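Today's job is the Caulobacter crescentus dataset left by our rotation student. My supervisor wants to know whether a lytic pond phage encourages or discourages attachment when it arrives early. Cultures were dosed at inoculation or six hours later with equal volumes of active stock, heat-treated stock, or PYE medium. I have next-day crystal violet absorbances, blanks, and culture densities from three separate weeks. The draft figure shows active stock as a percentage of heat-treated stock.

If I just polished that figure, I could report suppression where the phage actually encourages attachment. Heat-treated stock can add biofilm of its own, and dividing by it would shrink gains and deepen losses. Coming from the same tube does not make it neutral.

I need to rebuild the figure around the PYE wells. For each week and dosing time, I will subtract blanks and average the active (P), heated (H), and PYE (U) groups. One bar will show 100 × (P − U) / U. Heated stock gets its own bar, 100 × (H − U) / U. Only then will I summarize across weeks.

Was the draft really distorted? Experience elsewhere is inconsistent, and I cannot assume Caulobacter responds this way. I will calculate H/U, the factor by which the draft divided each fold change, and see whether it departs from one.

If active stock raises staining, I will consult the densities before doubting infection, because a phage can reduce free cells while attached biomass grows.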